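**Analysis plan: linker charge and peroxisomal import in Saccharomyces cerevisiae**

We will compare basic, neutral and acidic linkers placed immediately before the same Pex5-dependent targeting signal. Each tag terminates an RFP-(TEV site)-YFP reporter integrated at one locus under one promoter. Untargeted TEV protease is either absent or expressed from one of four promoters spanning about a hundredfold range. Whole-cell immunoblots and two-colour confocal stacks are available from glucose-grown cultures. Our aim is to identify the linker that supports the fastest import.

**Primary outcome.** Linkers will be ranked by the peroxisomal share of RFP, since RFP detached before import cannot enter. Band ratios will not determine the ranking. Protease may enter with its folded substrate and cleave it internally, masking even tenfold differences in import before cleavage.

**Eligibility.** We will require punctate YFP throughout and punctate RFP in protease-free strains. Comparisons will use a single protease promoter that leaves cytosolic and punctate RFP quantifiable for all linkers.

**Calculation.** Peroxisomes will be segmented on YFP. B will be their mean RFP intensity over the cytosolic mean, both corrected for background. We will compute f = Bv/(Bv + 1 − v), taking v = 0.0085, and favour the highest f. Limited resolution and the assumed volume fraction make these values approximate.

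**Validation.** Because protease entry is only inferred, we will also fuse each tag to VioE, with VioA and VioB cytosolic. Across several expression levels, better tags should yield less prodeoxyviolacein relative to matched *pex5Δ* controls. The preferred linker will then be retested on our intended cargo.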